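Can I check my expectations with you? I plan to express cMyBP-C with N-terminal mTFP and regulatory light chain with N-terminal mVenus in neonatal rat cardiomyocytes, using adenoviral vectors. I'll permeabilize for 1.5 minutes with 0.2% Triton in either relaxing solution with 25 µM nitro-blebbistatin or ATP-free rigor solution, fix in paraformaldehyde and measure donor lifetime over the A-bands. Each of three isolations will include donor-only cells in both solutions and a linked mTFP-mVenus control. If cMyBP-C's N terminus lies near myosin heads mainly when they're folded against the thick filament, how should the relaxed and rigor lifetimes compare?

I'll work from the geometry. Energy transfer from mTFP to mVenus shortens the donor lifetime, is half-maximal at roughly 6 nm and becomes slight by 10 nm. Relaxing solution with nitro-blebbistatin favours heads folded against the thick filament, which on your hypothesis puts the light chains near cMyBP-C's N terminus. Without ATP, the heads bind actin, which should increase that separation.

Could the drug itself alter the lifetime? Ordinary blebbistatin fluoresces under blue excitation and could contaminate the donor decay, but the nitro derivative is essentially nonfluorescent. Your donor-only cells in each solution would also reveal any remaining shift.

I also wonder whether permeabilization and fixation could erase the contrast. That would require ATP to persist in the rigor cells, or fixation to bring both states to the same arrangement. These cells are thin, so ATP should be quickly lost or consumed once Triton opens them, and crosslinking should largely retain attached heads. Fixation can change fluorescent protein lifetimes, but both groups share it, and the linked construct checks that transfer remains detectable.

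Finally, untagged endogenous light chain leaves some donors without a nearby acceptor. That shrinks the difference without reversing it, and incorporation should be similar in both groups because it precedes treatment.

So I would expect a shorter donor lifetime in relaxed cells and a longer one in rigor, moving towards the donor-only value without necessarily reaching it. The gap will probably be modest. As a rough illustration, five percentage points of FRET efficiency would be 0.1 to 0.15 ns.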